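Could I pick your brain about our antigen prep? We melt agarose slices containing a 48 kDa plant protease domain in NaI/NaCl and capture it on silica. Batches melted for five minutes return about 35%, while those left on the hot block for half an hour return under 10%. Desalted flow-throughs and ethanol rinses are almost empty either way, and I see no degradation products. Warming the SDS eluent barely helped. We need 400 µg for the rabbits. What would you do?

I'd add fresh β-mercaptoethanol or DTT to about 1% before melting, and heat only until the slices dissolve. Your protein is probably binding but not eluting, possibly because oxidation in hot iodide crosslinks it, which would fit longer melts being worse. Reductant in the eluent alone isn't enough. Use fresh, colourless iodide, and low-melting agarose at 37 to 45 °C if practical.

Pilot one slice with reductant and one without, and scale up from that yield. Boiling used silica in reducing sample buffer with 2% SDS and running the extract may locate the missing protein and rescue some.

If recovery stays poor, or you need disulfides intact, electroelute diced slices in 10 kDa dialysis tubing in Tris-glycine with 0.1% SDS, at about 100 V for two hours. Either way, concentrate, dialyse against PBS and quantify on a gel against BSA. Budget about 1 mg of input for your 400 µg. Some precipitation is fine for immunisation.

Alternatively, ask your antibody facility whether they'll take homogenised, unstained agarose slices directly, which avoids extraction losses.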